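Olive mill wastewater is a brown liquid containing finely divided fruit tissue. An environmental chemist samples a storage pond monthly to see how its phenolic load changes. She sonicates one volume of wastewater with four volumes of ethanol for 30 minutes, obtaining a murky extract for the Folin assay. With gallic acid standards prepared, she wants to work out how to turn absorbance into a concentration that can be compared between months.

Begin with the sources of the signal. Let d be the dissolved reactive material in the diluted extract, and let p be the particle-associated material able to react, both in gallic acid equivalents. With calibration slope m and intercept b, a simple model for the blank-corrected absorbance of a murky reaction mixture is

A = b + m(d + p) + s,

where s comes from light scattering. Removing solids before the reaction eliminates s but also p, leaving

A(before) = b + md.

This holds whether a membrane or a fast centrifuge removes them, and sonication does not guarantee that p is zero. Removing solids after the reaction eliminates s while keeping the dissolved colour already formed, so

A(after) = b + m(d + p).

The order therefore decides what is measured. For an overall dilution factor F, the desired concentration is

C(after) = F × (A(after) − b)/m.

To obtain it, resuspend the extract whenever you dilute or sample it, and complete the Folin reaction with the solids present. Then filter through 0.22 μm Nylon 66 and measure at 760 nm without delay. Offset the starting times so that slow filtration does not lengthen some reactions, and process standards and reagent blanks alike.

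The model's assumptions need testing. Filtered and unfiltered reacted standards should match if the membrane binds no colour. A filtered sample blank without colour reagent reveals the brown background, and two dilutions should give the same concentration.

The percentage missed by early clarification follows as

100 × p/(d + p) = 100 × (1 − C(before)/C(after)).

In cloudy juice this can be around a fifth to a third, but the evidence is slim and may not transfer to wastewater. Measure it on split extracts, including the first and last months. Because p and d can change independently, no constant multiplier repairs the loss. Clarify first if the shortfall proves negligible or only d is wanted. Both terms include any nonphenolic reductants, so neither establishes true phenolic content.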